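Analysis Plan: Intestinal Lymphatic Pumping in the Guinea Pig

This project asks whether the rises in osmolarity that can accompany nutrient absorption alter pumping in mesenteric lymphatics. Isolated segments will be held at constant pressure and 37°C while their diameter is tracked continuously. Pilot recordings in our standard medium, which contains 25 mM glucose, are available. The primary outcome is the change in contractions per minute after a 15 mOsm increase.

We will estimate the osmotic effect only from recordings made with mannitol, at non-suppressive glucose, within a validated exposure time. Sorbitol is excluded because it slows rat diaphragm lymphatics by up to about half without any osmotic change. A similar action here would survive baseline normalization and be mistaken for our outcome.

Glucose will be settled first, since concentrations near ours inhibit mouse popliteal vessels. We will compare 25 with 5 mM and adopt a lower, non-suppressive level if pumping is reduced.

Next, vessels will spend 5 minutes in glucose-only medium and 20 minutes in an equally osmolar mannitol control, both at non-suppressive glucose. The period over which they agree with unswitched vessels defines the usable window. This is about 20 minutes in rat diaphragm, but that figure may not transfer to guinea pigs.

Equilibration will be mannitol-free, and the 5-minute mannitol baseline will count toward the window. Each segment will receive one challenge of 15 mM extra mannitol. We will compare each minute with baseline and time-matched controls, reporting peak and late changes separately.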